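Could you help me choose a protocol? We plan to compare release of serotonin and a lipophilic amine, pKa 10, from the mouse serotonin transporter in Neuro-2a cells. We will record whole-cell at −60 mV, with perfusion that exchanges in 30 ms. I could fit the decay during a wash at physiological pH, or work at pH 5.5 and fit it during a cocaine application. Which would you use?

Most people would worry first about perfusion speed, but 30 ms is ample for decays lasting hundreds of milliseconds.

I am more concerned that your compound has somewhere to hide. Molecules that pass through lipid collect beyond the reach of a wash, then trickle out onto their target. Your amine's neutral form could build up in the cytoplasm and keep restarting transport as it leaves. The fitted rate would be too low, and you would credit the compound with a long stay in the binding site.

Not every lab sees this, so check it in your mouse preparation, but take the second route. Use 10 mM MES at pH 5.5 from the beginning, leave the pipette at pH 7.2, and make sure serotonin's Km changes little. Acid reduces entry without abolishing it, which is why you also need the blocker. After 5 seconds at five to ten times Km, go directly into 100 µM cocaine, having verified that it blocks promptly. Compare that with an acidic buffer wash for both substrates. A lag caused wholly by rebinding should disappear in cocaine, leaving the amine indistinguishable from serotonin.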